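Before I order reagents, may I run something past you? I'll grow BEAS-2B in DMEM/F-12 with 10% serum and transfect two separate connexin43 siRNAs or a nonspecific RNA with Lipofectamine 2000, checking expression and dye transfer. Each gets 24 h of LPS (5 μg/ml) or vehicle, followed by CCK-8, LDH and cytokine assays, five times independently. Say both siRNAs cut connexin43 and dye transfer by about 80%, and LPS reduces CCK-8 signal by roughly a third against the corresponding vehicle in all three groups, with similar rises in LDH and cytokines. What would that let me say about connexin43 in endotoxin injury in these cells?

I first ask whether these cells have what a connexin knockdown experiment relies on, namely functioning junctions that depend on the targeted protein and an injury large enough to modify. BEAS-2B grown in serum lose some of their epithelial character, so I wouldn't assume either from primary airway cells. Here, though, both are measured. Dye transfer falls along with connexin43, so other connexins are not maintaining most of that coupling, and LPS causes a clear response in three readouts. That reasoning holds provided coupling is checked at the density and over the period used for the challenge.

Then I wonder whether transfection or knockdown could change growth and conceal protection. CCK-8 assumes that reducing activity tracks viable cell number, and both lipid transfection and connexin loss could shift its baseline. But each LPS group is compared with its own vehicle, which removes a simple baseline shift, and the nonspecific RNA shares the lipid exposure. To hide protection, an opposing effect would have to cancel it almost exactly with two different siRNAs, and do so for LDH and cytokines too. I find that unlikely.

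The remaining fifth of the protein gives me a little more pause. If minimal coupling or a few hemichannels sufficed for injury, knockdown could miss a requirement. Still, if injury depended roughly in proportion on coupling, an 80% reduction should have shrunk the one-third loss conspicuously. Residual protein limits the wording without overturning the result.

I would conclude that reducing connexin43 and dye coupling by about 80% does not detectably change LPS-induced injury or cytokine release in serum-grown BEAS-2B at 5 μg/ml and 24 hours. That is an informative negative result, arguing against connexin43 being a major limiting contributor under these conditions. I'd stop short of claiming that it is wholly dispensable, which would need a knockout, or that the same holds in differentiated airway epithelium.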